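In at least one fire salamander, hip extension (the femur's backward swing) during level walking reads about 20° beyond the greatest extension in pooled ligament-only cadaver hips from other individuals. The walking poses come from bone models aligned to biplanar X-ray video, and the cadaver poses from joints moved by hand in a motion-capture rig, using the same axis definitions. The usual approach treats the cadaver range as an upper bound and rejects any pose outside it. Here that would reject ordinary walking.

The excess persists when all three rotations are plotted together, so it is not merely Euler-angle distortion. Total flexion-extension excursion is similar to that in cadavers, but both endpoints lie further toward extension, so compare endpoints as well as totals.

The cause is unproven. The excess could be real, reflecting individual anatomy or cautious torque on the cadaver joints. It could instead be a measurement offset from transferring the pelvic reference frame between specimens or aligning bones to the video. Matching axis definitions does not rule this out.

Do not assume the excess is normal individual variation. Cadaver extension limits can differ by over 40°, but one unusually restricted hip can account for most of that, leaving a spread smaller than the excess. Walking can exceed such a hip's limit by over 60°. Pool several cadavers, and screen for leftover muscle and sparse sampling before using their spread as a tolerance.

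All other pooled single-axis hip and knee limits contain the walking motion. Some combinations of rotations still fall outside, slightly at the knee, and at the hip just before toe-off, when internal rotation peaks. In other animals, living motion reportedly tends to stay inside cadaver ranges. Whether the excess carries over to other strides, species or bones-only fossil ranges is unproven, so check mismatches there too.

By default, treat a proposed gait with a roughly 20° excess as unconfirmed, and check alignment before raising torques or widening limits. Using existing scans, have a colleague independently redo the pelvic registration and any X-ray alignment for the disputed pose and the nearest cadaver pose. If the excess vanishes or falls within the repeat error, count it against neither the gait nor the limit. If it persists, first try comparing the gait with whole-stride poses from living animals.

Do not reject a gait on a roughly 20° excess alone. Reserve rejection for bone interpenetration, disarticulation or a far larger gap from a pooled, screened range.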